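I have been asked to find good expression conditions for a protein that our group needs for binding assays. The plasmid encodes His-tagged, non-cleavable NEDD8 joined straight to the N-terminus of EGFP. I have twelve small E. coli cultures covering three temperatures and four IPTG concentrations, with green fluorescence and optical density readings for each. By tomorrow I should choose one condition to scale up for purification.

My choice depends on whether green signal is a fair guide to the amount of folded fusion. This domain arrangement gives me a moment's pause, because in mammalian cells it yields protein that hardly fluoresces. There I would want a spacer of about eight residues and a measurement of fluorescence per unit of protein. These cultures are E. coli, though, where the direct fusion is fully bright. I have no reason to reclone it or to calibrate it against another reporter.

I will therefore handle this as an ordinary expression screen. First I will subtract the appropriate blanks and make sure that no reading saturates the detector. Fluorescence per millilitre of culture will rank total yield, while fluorescence divided by optical density will show expression relative to cell mass. Total yield matters more to us, since bright cells that barely grew will give little material.

Then I will lyse samples of the best two cultures and run the usual gel of soluble and pellet fractions. Whichever gives more soluble, full-length protein goes into the large flasks.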